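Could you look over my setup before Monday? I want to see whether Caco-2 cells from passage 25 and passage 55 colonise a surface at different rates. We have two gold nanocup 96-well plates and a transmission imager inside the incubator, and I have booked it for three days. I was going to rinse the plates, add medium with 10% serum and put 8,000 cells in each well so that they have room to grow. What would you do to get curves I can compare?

I would coat with polyethyleneimine (PEI) and raise the seeding to 20,000 cells per well. The sensor sees only what sits against it, and lightly seeded cells on serum-exposed gold register weakly. Positively charged PEI helps them grip and spread, generally more than collagen IV or poly-L-lysine does.

Give every well, blanks included, 50 µL of sterile PEI at 100 µg/mL. Leave it for two hours at 37°C, then rinse twice with sterile water, as unbound PEI harms cells. Take your baseline in warm medium before seeding. Not every lab sees this gain, so keep some bare wells for each passage to test it.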